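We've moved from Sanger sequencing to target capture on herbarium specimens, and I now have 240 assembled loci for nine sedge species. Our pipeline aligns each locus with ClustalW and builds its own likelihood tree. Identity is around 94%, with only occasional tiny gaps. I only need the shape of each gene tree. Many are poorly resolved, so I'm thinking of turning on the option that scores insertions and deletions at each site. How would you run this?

Keep gaps as missing data. However the sequences were obtained, ClustalW can collapse unrelated bases into one column even at your identity, and the indel option explains those columns with spurious events. Expect it to lose its advantage and perhaps do slightly worse, although it could still help with relative branch lengths.

That small margin is uncertain. To check it, simulate loci like yours, strip the gaps, realign through your pipeline, and count correct topologies under each setting. Switch only if the indel option clearly wins after realignment.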